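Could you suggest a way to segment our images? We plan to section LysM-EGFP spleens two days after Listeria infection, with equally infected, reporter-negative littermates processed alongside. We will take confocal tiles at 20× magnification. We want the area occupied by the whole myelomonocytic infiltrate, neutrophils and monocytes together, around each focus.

Autofluorescence is the usual worry in inflamed spleen, but your littermates will show how much to exclude.

You would also be selecting cells with a reporter in an altered state, where populations that normally differ can look alike. That does happen here: neutrophils outshine monocytes at rest, but their brightness largely overlaps in established infection. Naming either subset by intensity would therefore misassign cells.

For that to spoil a result, however, the result must depend on which subset a cell belongs to. You want both together, and a monocyte contributes the same area whatever you call it.

Go ahead with ordinary thresholding. Keep acquisition settings fixed, place one cutoff above the littermates' background, and report the EGFP-positive area around each focus as myelomonocytic.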